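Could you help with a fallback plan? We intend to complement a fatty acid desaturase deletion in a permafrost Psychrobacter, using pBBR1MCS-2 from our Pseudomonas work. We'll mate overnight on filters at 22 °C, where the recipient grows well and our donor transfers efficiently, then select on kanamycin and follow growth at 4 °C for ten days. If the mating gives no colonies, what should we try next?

Most people would blame the mating temperature, but yours suits both partners.

I would question the borrowed backbone, whose record comes from another genus. Getting DNA into a cell and having it inherited are separate events. A plasmid relies on host proteins to copy it, and where that partnership fails, it is diluted away as the cells divide. The plate then looks just as it would if nothing had entered.

Your donor could therefore be delivering perfectly well while you spend weeks adjusting ratios and mating times. Despite its broad-host-range label, pBBR1MCS-2 can fail in Psychrobacter, probably at replication, since adding a native replication region can make it usable. Laboratories differ on this, and the plain vector complements in at least one strain, so test yours.

Before cloning the desaturase, obtain a mobilizable shuttle with a Psychrobacter replicon, such as pPS-BR. Failing that, insert a native plasmid's replication gene, promoter and origin into your backbone without disrupting its functions. Mate the empty shuttle and empty pBBR1MCS-2 into the mutant side by side, and compare transconjugants per recipient. Colonies with only the shuttle implicate replication. If neither works, check the donors against a permissive host, then examine selection, restriction and other replicons. Once you have transconjugants, recover intact plasmid, measure the fraction still resistant after ten unselected days, and clone into the backbone that passes.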